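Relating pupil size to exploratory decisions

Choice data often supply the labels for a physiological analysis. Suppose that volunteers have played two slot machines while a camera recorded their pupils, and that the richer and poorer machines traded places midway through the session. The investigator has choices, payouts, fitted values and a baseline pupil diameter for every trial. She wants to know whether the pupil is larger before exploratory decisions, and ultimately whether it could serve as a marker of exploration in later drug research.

After a two-option reversal, most choices of the lower-valued option are choices of the former favourite. Habit produces these as readily as exploration does, so a pupil marker built on such labels could be a marker of habit. Restricting the labels to late trials leaves the problem intact, as habit may survive dozens of trials beyond the crossing of the fitted values. The labels must be examined before the pupil data are used.

Begin by establishing each volunteer's pre-reversal favourite ("old") and extracting pre-choice values, Q. Separate the post-reversal labels into old chosen when Q(old) < Q(new), and new chosen when Q(new) < Q(old). Express each as a proportion of its eligible trials, and report those totals. The first class is ambiguous. The second runs counter to habit, but is small and may include fast relearning.

Form a third class from lower-value choices on the pre-reversal plateau. Habit supports the higher-valued machine there, so these give the cleaner pupil contrast. Broadly random choosers should score highly in both phases, while a surplus limited to the old machine after reversal suggests habit or slow relearning.

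Next, fit all trials with P(old) = logistic(βΔQ + κΔH), where Δ denotes old minus new. Each machine's choice trace begins at zero and follows H ← H + η(c − H), with c = 1 when it is played and 0 otherwise. Leave η free, since a one-trial repetition term misses slow habits. Cross-validate hierarchical versions in which pupil size relates to β, κ or learning rates. An association with lower β supports randomness, whereas one with higher κ supports habit.

Finally, simulate players differing only in habit, and others differing only in randomness, on the same schedule, and pass both through the entire analysis. This check is needed because the procedure is not an established correction. If it fails to separate them, describe the pupil as a correlate of lower-value choice, give both interpretations, and do not yet adopt it as an exploration marker.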